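Nanodisks are supposed to ferry a signalling protein to cultured blood progenitors. I read that these lipid-protein particles can boost cell numbers even when empty, for reasons unknown, so a buffer control flatters the cargo.

Likewise, RNA hairpins that silence genes in fly neurons can activate the energy sensor AMPK without having any target, possibly by engaging the silencing machinery. Controls with no hairpin make this look gene-specific. Both controls omit a whole package to test one part.

Now for my own job.

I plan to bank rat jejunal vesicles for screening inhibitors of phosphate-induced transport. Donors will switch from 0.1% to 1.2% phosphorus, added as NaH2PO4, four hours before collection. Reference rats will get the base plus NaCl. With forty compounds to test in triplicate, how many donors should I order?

My package is the salt, which delivers acid along with phosphate, and NaCl matches neither. The rise I'm counting on can occur with acidic food but hasn't been reproduced at matched pH. Labs disagree, and acid isn't proven responsible, but I could spend the whole screen on transport that phosphate never induced.

I'll pilot before ordering. Having no empty carrier, I'll match diet pH, starting with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram. Blend and base must both read 7.2 in identical slurries. I'll feed those and the acidic diet, with cations balanced, and calculate donor numbers only if the blend also raises uptake.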